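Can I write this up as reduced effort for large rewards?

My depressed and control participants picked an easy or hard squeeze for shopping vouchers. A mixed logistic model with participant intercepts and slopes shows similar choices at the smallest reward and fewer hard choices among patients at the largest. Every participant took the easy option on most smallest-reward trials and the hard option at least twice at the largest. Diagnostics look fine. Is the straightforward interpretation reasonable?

Yes. The thing I would check in this design is whether some participants chose hard on every trial. They can be about three times as frequent among patients, which raises the patient curve at small rewards and can cover up a deficit at large ones. Random effects may not deal with them adequately, so you would count them in each group and show the comparison both including and excluding them. Not every lab finds that imbalance, which is why it is worth looking at individual choices in any new dataset.

Your description already answers this. Everyone mostly chose easy at the smallest reward, so you have no always-hard responders. Everyone also chose hard at least twice, so you have no always-easy responders. A second fit would contain exactly the same people.

Keep your model and your whole sample. Give the group contrast and confidence interval at each reward, and include the high-minus-low contrast if you want to claim that the gap grows with reward. You can report that patients chose hard effort less often for the largest voucher.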